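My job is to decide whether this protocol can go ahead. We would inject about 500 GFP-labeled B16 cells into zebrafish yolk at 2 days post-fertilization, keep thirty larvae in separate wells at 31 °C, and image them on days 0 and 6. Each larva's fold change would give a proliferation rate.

Variable delivery doesn't trouble me much, since every larva has its own baseline.

I am less comfortable drawing one rate across six unwatched days. When a process reverses, its endpoint can even have the wrong sign. Excitable lung cancer cells form fewer colonies under continuous sodium-channel block, yet can form more after a temporary block, probably because their activity rebounds.

Here the reversal may come from host immunity. B16 can gain about 70% in three days, then crash at 5 to 6 days post-fertilization. I could end up assigning a negative proliferation rate to cells that multiplied.

So it isn't ready. Nor can I simply switch to day 3, because labs disagree, and yolk grafts sometimes plateau or shrink despite growing elsewhere. I'll pilot yolk beside the perivitelline space and image daily. Given a peak, I'll report peak/start and final/peak separately. Without one, I'll report final/start.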